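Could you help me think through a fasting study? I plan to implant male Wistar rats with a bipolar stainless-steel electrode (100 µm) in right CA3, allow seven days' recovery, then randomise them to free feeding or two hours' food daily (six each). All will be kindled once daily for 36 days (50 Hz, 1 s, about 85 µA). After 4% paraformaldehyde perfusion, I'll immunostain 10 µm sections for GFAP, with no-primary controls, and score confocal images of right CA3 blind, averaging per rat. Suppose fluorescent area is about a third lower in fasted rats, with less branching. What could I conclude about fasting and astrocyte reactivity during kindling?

The first thing I'd ask is what makes a pixel count as GFAP-positive. Area and visible branching depend on how much GFAP the processes contain and whether it clears your threshold. Fainter cells look both smaller and less branched, especially when 10 µm sections cut off much of each arbor, so your two findings may be one observation. Still, a third less area would reasonably indicate lower GFAP labelling.

The larger problem is what raised GFAP in the first place. You are imaging the region that has held a steel electrode for six weeks. Implants produce a glial scar without any seizures, strongest within roughly a hundred micrometres and fading over a few hundred, which covers a good part of CA3 in nearby sections. Both groups have electrodes, but fasting starts while that scar is still maturing and could alter it. If fasting did nothing to kindling-induced reactivity and merely reduced the scar or baseline GFAP, you could see just this result. Near the track, scar labelling could easily be large enough to account for it, and no-primary controls won't help because it is real GFAP.

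Equal stimulation also doesn't mean equal seizures. If fasting shortens afterdischarges, or raises the threshold above 85 µA in some rats, their astrocytes will have had less to react to. That would be a real effect of fasting, but an indirect one.

You could conclude that this feeding regimen, including any calorie deficit, lowers GFAP labelling in implanted, stimulated CA3. You couldn't yet say that it dampens the astrocyte response to kindling. Add implanted, unstimulated rats on both diets and test whether the kindling-related increase is smaller with fasting. Also image left CA3, which is recruited by the seizures but has no track, measure right-sided labelling against distance from the electrode, and record cumulative afterdischarge duration.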